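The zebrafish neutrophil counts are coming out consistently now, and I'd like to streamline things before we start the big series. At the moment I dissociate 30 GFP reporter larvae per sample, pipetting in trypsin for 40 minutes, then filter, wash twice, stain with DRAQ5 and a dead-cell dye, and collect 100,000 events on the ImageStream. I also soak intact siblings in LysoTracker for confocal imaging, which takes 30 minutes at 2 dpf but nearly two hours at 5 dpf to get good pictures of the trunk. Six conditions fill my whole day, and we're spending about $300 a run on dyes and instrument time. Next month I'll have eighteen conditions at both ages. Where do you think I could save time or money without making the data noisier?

Your biggest saving is probably batching. I'd try these, checking changes against your current protocol first:

1. Stagger three batches of six, each with a control, and wash in deep-well plates with a multichannel. Keep the digestion and 30 larvae unchanged.

2. If you only need counts, use a conventional cytometer, which is usually faster and cheaper. Keep 100,000 events, since at 0.5% neutrophils, counting error is already about 4.5%.

3. On a split sample, test one wash and half the dye volume at the same concentration.

4. Soak the LysoTracker siblings during dissociation. Keep the longer 5 dpf incubation, since older skin is probably less permeable.

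Run the two ages on separate days, and randomize conditions across batches so waiting time doesn't resemble a treatment effect.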